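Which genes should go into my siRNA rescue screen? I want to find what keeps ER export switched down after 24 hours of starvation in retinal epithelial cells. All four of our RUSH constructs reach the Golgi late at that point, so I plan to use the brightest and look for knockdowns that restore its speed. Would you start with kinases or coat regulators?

First establish that there is a general defect to rescue. Your four constructs share biotin uptake and unhooking, so you could end up screening for regulators of those steps. In fed, 2-hour-starved and 24-hour-starved cells, compare RUSH with an FKBP aggregate cargo dissolved by synthetic ligand. Also measure the initial brightening of new peripheral puncta of knock-in-tagged ERGIC-53, which needs no trigger. Both can recover during long starvation while RUSH remains delayed, though your cells may differ. Screen for general export regulators only at a time when all three are slow.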